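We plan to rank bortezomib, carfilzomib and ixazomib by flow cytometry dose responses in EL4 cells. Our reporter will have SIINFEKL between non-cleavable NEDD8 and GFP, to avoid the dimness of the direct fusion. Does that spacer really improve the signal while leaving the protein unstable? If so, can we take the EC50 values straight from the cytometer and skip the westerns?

Yes, in EL4 cells the spacer gives a much larger fluorescence response to MLN7243 at similar protein levels. And yes, the reporter is still rapidly degraded. You have chosen the right construct.

You still need westerns. Nobody should assume that brightness is fully restored, and the improvement has yet to be demonstrated with proteasome inhibitors, which hardly brighten the direct fusion.

First expose your reporter and a known fluorescent, destabilized GFP requiring ubiquitination for turnover to 10 µM MLN7243 or DMSO for 3 h. Send half of each sample to flow and half to a linear-range GFP blot. Calculate fluorescence gained divided by protein gained. The reporter passes if intact fusion accumulates and its ratio resembles the control's. If it falls severalfold short or is largely cleaved, redesign the junction and use blots meanwhile.

Then blot a low, middle and high dose of each inhibitor, plus any treatment that looks negative. Rank by flow if fluorescence follows those bands, and otherwise fit your EC50 values to full dose series on blots.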